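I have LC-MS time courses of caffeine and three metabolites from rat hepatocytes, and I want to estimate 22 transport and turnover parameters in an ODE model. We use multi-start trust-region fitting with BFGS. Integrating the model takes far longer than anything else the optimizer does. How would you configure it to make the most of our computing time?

Take each step in the plane of the gradient and Newton direction. Orthonormalize g and −B⁺g, where g is the gradient and B your BFGS matrix, and minimize the quadratic model over their span within the radius. Solving exactly across all parameters usually yields fewer successful starts per gradient, however cheap the algebra, probably because it follows B's inaccuracies more closely. Reports elsewhere are mixed, so test both from the same starts. Compare finishes within two log-likelihood units of the joint best, as counts and per gradient evaluation.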